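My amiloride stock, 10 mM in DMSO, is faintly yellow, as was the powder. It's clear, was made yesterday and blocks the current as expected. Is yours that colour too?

I don't have a stock of my own, but faint yellow is normal. Amiloride hydrochloride is a pale yellow to greenish-yellow powder, and it tints DMSO at 10 mM. Yours is fresh, clear and blocking as expected, so keep using it. Store it in small, tightly capped aliquots at −20 °C, protected from light.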